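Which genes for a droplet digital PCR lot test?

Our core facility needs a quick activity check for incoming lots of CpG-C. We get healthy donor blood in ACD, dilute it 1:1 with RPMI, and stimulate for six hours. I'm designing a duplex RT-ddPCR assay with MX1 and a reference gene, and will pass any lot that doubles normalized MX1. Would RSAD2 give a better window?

Either gene could fail a good lot. Both report interferon, which CpG-C induces in isolated PBMCs. In your blood format, oligonucleotide agonists tend to induce IL-1/NF-κB transcripts with little or no interferon signature, even though small molecules like R848 induce one. A more precise instrument won't change what the cells transcribe.

If the test must certify TLR9-driven interferon, move it to PBMCs. If you prefer blood, demonstrate that response first. The evidence is sparse and labs report differing outcomes, so your own pilot should decide.

Run several doses of a trusted lot on blood and PBMCs from the same draws. Give other wells R848, to check interferon production, or IFN-α, to check responsiveness. Measure MX1, RSAD2, IFIT1, and ISG15 as one group and IL1B, IL6, TNF, and CCL3 as another. Divide reference-normalized copies by the donor's untreated value and report the percentage of each group reaching twofold.

Working blood controls with PBMC-only CpG interferon implicate the matrix. B-cell activation by flow offers another activity check in blood. Don't simply pass lots on IL1B, because endotoxin contamination would raise it too.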